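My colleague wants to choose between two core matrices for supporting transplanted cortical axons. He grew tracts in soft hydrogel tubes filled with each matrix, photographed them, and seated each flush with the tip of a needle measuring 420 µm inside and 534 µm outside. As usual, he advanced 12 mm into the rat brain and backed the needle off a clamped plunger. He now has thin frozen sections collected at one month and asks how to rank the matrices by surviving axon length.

These sections cannot settle the ranking, because the grafts may have been shortened before they left the needle. An advancing open bore can admit brain tissue, which rams cells and axons toward the plunger. Flush seating makes the graft carry that load, and clamping the plunger helps only at release. A matrix that crushes easily could thus appear to support axons poorly.

He should repeat the implants with the tip covered throughout descent.

1. Cut about 20 mm of polyurethane tubing, 559 µm inside and 686 µm outside. It must be reachable above the skull, with bare needle above it.
2. Close one end in an electric bag sealer and trim the weld to 0.5 mm.
3. Slit the weld three times along the tubing's axis, so that air escapes and it can rip.
4. Rehearse in gel, adjusting until it stays shut on entry but yields to a light tug.
5. Load the graft with its deep end toward the tip and add a sterile sheath.
6. Incise the dura, advance to the target, and lock the needle.
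7. Draw the sheath up with forceps to rupture the weld.
8. Immobilise the plunger on its own arm and remove needle and sheath together.

Before ranking anything, he should euthanise a few animals per matrix straight after surgery. Thin sections can tear out the core and miss its full length, so he needs roughly 2 mm slabs enclosing the track, labelled for about a week per antibody step, cleared, and imaged confocally. Separate cell body and axon zones, with axons spanning the lumen as in his photographs, indicate success. An undamaged tube alone does not.

This check matters because the technique has only limited, qualitative support. He should also expect a track about 150 µm wider, and some later axon loss despite good delivery.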